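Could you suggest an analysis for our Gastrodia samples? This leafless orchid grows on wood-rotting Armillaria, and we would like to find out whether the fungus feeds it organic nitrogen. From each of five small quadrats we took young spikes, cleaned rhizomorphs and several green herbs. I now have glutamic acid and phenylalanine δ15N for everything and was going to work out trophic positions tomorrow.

Compare each amino acid on its own, calculating orchid minus the quadrat's herb mean and orchid minus rhizomorph. Organic uptake is supported if both exceed the herbs beyond reference scatter and phenylalanine gains more over the fungus than glutamic acid does.

Trophic position misleads because phenylalanine does not retain its source value in such plants. Expect it roughly 10–20‰ above the fungus, with glutamic acid nearly unchanged, so their difference looks autotrophic. That range is thinly documented, so check it against your rhizomorphs.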